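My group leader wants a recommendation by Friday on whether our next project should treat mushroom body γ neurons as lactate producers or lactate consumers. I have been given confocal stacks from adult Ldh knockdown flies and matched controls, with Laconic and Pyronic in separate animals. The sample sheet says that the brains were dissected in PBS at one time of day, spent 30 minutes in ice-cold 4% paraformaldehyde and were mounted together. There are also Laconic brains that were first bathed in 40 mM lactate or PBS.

A hasty recommendation would dismiss these stacks because the brains were fixed, then fall back on the assumption that neurons consume lactate. That could point the project backward. Relative resting differences remain readable after this brief cold fixation, so I should analyze them.

I will unmix background and calculate R = YFP/CFP, one value per brain for each lobe. The bath controls come first: lactate must lower Laconic R, or a null result is uninterpretable. Then I will compare genotypes, remembering that higher R means less metabolite.

If γ neurons use Ldh to maintain resting lactate, knockdown should raise Laconic R and lower Pyronic R there. The α lobes, where Ldh is scarce, should stay unchanged, so I must not pool them with γ. Opposite shifts in sensors that share fluorophores would also argue against a fixation artifact.

If I find that pattern, I will recommend production at rest as our working model. Support for this readout is narrow and covers direction only, so I will quote no concentrations and budget live imaging for flux.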